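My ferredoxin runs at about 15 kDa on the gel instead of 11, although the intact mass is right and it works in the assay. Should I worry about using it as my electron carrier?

No, go ahead and use it. The correct intact mass and activity in your assay are much better evidence than its position on a gel.

Ferredoxins commonly run above their true mass on SDS-PAGE. They are small and usually very acidic, so they bind SDS differently from the marker proteins, and an apparent 15 kDa for an 11 kDa protein is unremarkable.

For quantitative work, set the concentration from the cluster absorbance, using the extinction coefficient for your ferredoxin. This is usually near 390 nm for [4Fe-4S] proteins or 420 nm for plant-type [2Fe-2S] proteins. It counts the form that actually carries electrons, whereas Bradford can be well off for these proteins. Note the ratio of that absorbance to A280 in the oxidised sample now, so you have a quick check for cluster loss in stored aliquots and later batches.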